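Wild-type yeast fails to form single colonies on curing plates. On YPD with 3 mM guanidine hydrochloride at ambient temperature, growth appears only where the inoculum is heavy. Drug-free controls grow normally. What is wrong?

My best bet is the temperature. Although 3 mM guanidine barely affects wild type at 30°C, at about 22°C it can slow or prevent colony formation, especially where cells are sparse. Restreak on the same batch at 30°C. Also look for microcolonies under a microscope, and give the original plates another two or three days at 30°C. Don't assume the heavy streak is cured, since curing requires cell division.

The next possibility is that the plates contain more guanidine than intended. Check that the bottle is the hydrochloride rather than the thiocyanate, then make a fresh 1 M stock (0.955 g made up to 10 mL). Filter sterilize it and mix 3 mL into each liter of agar cooled to about 55°C.

Less likely, your background is unusually sensitive. To distinguish these, spot tenfold dilutions of your strain and one known to cure well on the old batch and on fresh plates with 0, 0.5, 1, 2 and 3 mM, at both ambient temperature and 30°C. Failure only at ambient implicates temperature, failure only on the old batch implicates the plates, and failure of your strain alone means sensitivity.

If it is sensitive, or you must work at ambient, passage it two or three times on the highest dose that gives single colonies at your temperature, then isolate colonies on plain YPD. Confirm curing there, because lower doses may not work, and check growth on glycerol, since guanidine also induces petites. If no dose allows both growth and curing, transiently express dominant-negative Hsp104.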